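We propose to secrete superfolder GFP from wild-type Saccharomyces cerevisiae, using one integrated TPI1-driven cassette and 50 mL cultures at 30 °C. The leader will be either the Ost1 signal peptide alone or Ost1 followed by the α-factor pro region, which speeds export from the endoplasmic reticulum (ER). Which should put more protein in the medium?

Review: The second design joins two aids that may solve one problem. Once either has removed the obstacle, the other can contribute little except its side effects.

For this GFP, the pro region mainly rescues ER entry behind the posttranslational α-factor signal. Ost1 already secures entry during translation, and faster exit adds no yield, probably because bulk flow suffices. The hybrid also loses more product to the vacuole through the receptor Vps10, for unknown reasons, so it can secrete less.

I recommend Ost1 alone. Fuse it directly to mature GFP, preserving signal peptidase cleavage and omitting the pro region, Kex2 site and spacer. Other labs' results are mixed, so confirm the choice against the hybrid by immunoblotting cells and medium. For any other protein, add the complete α-factor leader to that comparison, and judge all three on processing as well as yield.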